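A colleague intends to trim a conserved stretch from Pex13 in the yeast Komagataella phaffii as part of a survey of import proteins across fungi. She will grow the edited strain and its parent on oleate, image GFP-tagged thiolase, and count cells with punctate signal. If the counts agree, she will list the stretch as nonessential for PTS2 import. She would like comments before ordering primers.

A picture of imported cargo shows that enough was delivered, without showing how much carrier the job took. In oleate-induced Saccharomyces cerevisiae, cells missing the Pex13 KPWE motif look normal with their native supply of Pex7. Given about a tenth of it, they develop a strong PTS2 defect, whereas wild type does not. Spare carrier probably makes up for inefficient recycling. The effect is not established in Komagataella, but matching counts would leave it open, so I recommend these additions.

First, keep the planned comparison. A clear defect at native expression would answer the question.

Second, if the strains look alike, aim for tenfold less Pex7 in both. Add one C-terminal FLAG tag, and try a tetracycline-responsive riboswitch directly upstream of the PEX7 start codon. The Saccharomyces conditions are the place to begin: 16 hours at 30 °C with 250 µM tetracycline in 1% yeast extract, 2% peptone, 2% glycerol, 0.1% oleic acid and 0.25% Tween 40.

Third, blot the very cultures to be imaged. This checks that the switch works in her species and that both strains lose a similar amount.

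Fourth, image the strains together at both carrier levels, adding a red PTS1 cargo as a control. Should the parent stop importing thiolase, use a milder reduction.

Fifth, look for carrier accumulation at native expression. Clear lysates at 2,000g, collect membranes at 20,000g, solubilize them, and immunoprecipitate Pex7–FLAG. Compare pellet with total in each strain, using knockouts of her yeast's PTS2 and PTS1 receptors as controls. She would need protease protection before placing any excess inside the matrix.

If thiolase alone is mislocalized, and only in the edited strain at matched low Pex7, her entry should read "required when carrier is limiting." She should add the riboswitch and tag primers to this order.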